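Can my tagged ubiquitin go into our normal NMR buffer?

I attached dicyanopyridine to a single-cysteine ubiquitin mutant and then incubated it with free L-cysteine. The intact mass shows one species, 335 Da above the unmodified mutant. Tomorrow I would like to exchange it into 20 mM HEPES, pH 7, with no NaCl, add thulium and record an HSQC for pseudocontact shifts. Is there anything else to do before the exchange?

No, you can exchange it as planned.

Salt-free buffer causes trouble while free cysteine still has to condense onto the tag's two nitriles. That reaction is much slower than related cyanopyridine ligations, and dilute cysteine can leave it unfinished even overnight. Someone with a gain of only 127 Da, meaning no condensation, or 231 Da, meaning one, would need to treat the protein with 0.5 M cysteine in the presence of 300 mM NaCl before going further.

Your gain is 335 Da, which is 127 for dicyanopyridine plus 104 for each of two cysteines. Both nitriles have therefore reacted. The salt is needed for assembling the site, so you have no reason to repeat the incubation or carry 300 mM NaCl into the spectrometer.

After the exchange, measure the absorbance at 280 nm and calculate the concentration using your mutant's extinction coefficient plus 6850 M⁻¹ cm⁻¹ for the tag. Add about 0.6 thulium ions per tag, since substantially more can broaden signals and precipitate protein. Then record your HSQC alongside the usual diamagnetic reference.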